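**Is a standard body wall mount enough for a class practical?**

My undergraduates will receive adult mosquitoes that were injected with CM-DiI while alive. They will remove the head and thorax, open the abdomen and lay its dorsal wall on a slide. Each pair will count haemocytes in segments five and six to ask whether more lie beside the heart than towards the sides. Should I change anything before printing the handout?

**Best answer:** Your dissection is fine for this exercise. It causes trouble when people count in or immediately behind the thorax, because broken flight muscle picks up CM-DiI and its brightness masks the surrounding haemocytes. That region calls for imaging through the back of an uncut mosquito.

Segments five and six are well away from those muscles, so the usual mount is appropriate. Have everyone identify the segments, mark out equal areas beside the heart and towards the sides, and compare the labelled cells in those areas within each specimen.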